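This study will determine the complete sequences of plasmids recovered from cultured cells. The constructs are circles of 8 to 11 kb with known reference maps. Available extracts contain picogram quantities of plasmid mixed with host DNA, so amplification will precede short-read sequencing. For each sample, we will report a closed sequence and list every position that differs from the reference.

Amplification will use PrimeSTAR GXL and one inward-facing pair in unique sequence, with nonoverlapping sites and 5′ ends about 130 bp apart. Although the short amplicon might be expected to take over, this enzyme also produces the whole circle plus that amplicon, nearly as efficiently as with outward-facing primers. Each binding site then occurs internally as well as at one end. A back-to-back outward pair would overwrite about 50 bases and will serve only as an amplification control.

After 30 seconds at 98°C, reactions will undergo 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Weak yields will prompt template titration and longer extension. The upper band from a 0.7% agarose gel will be sequenced, assembled de novo and closed by merging its duplicated ends.

Terminal primer sequence will be trimmed, and each binding site will be called from reads continuing beyond that primer's 5′ end. Variant recovery there is inferred from geometry, so mixed calls will be checked with separate flanking primers.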